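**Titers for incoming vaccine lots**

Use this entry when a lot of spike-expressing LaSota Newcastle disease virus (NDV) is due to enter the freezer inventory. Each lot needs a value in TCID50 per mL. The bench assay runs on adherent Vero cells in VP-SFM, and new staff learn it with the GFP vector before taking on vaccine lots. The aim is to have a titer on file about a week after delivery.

1. **Run each lot in the existing bench assay.** The choice of cells and medium matters most. Experience with the GFP vector misleads when the assay uses HEK293 in DMEM, where the reporter reads normally but the spike vector reads lower than on Vero in VP-SFM. Our bench already uses Vero in VP-SFM, the more sensitive setup for this vaccine, so that problem does not arise.

2. **Seed 15,000 cells per well of a 96-well plate.** Use 100 µL VP-SFM with 4 mM GlutaMAX. Overnight attachment gives an even layer against which damage stands out.

3. **Prepare serial dilutions the next day.** Make them in medium containing 1 µg/mL trypsin, which LaSota needs to spread between cultured cells. Use 1:10 steps, or 1:5 for a low-titer lot, so that the series runs from all wells positive to all wells negative.

4. **Replace the medium with 100 µL of each dilution.** Give the uninfected control wells the same medium without virus, because they show how healthy cells look at each reading.

5. **Incubate at 37 °C in 5% CO2.** This keeps the cells in good condition while infection develops.

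6. **Score on days 4 and 7.** Look for rounding, aggregates and monolayer disruption. The vaccine is readable on these cells by day 4, and the second reading supplies the final count.

7. **Calculate by Spearman–Kärber.** Take the negative log10 of the last fully positive dilution as x, and the log10 dilution step as d. Add the positive fractions from that dilution onward to get S. Then log10 TCID50/mL = x + d(S − 0.5) + 1, where the final 1 converts the 100 µL inoculum to 1 mL. A coefficient of variation of about 35% is normal.

8. **File the result.** Enter the day 7 titer in the inventory as calculated and shelve the lot.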